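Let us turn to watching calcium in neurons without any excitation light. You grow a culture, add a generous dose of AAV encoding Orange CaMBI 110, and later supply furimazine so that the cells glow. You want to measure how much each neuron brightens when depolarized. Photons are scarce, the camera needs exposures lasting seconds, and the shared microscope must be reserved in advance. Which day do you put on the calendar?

Book day 4 after transduction, and get your backup by transducing another batch later. A week of expression sounds safer, but overexpressed Orange CaMBI 110 gathers into puncta. Those cells still fluoresce, yet give little bioluminescence and ignore stimulation. At high doses, much of a culture can be affected by day 5.

That timing rests on thin evidence, and less virus may delay it, so count punctate cells at high magnification daily from day 3. Record when fluorescence is diffuse and a sister dish gives a measurable glow that rises with about 30 mM potassium.

What if the glow is weak? Look at the fluorescence before you decide to wait. Faint, evenly filled cells may deserve another day. Speckled cells mean starting again, with earlier imaging or less virus. Find your extra photons with a high-aperture 40× objective, no emission filter, 2×2 binning and 2-second exposures in 100 µM furimazine.

Even on day 4, exclude punctate cells before viewing responses, because they drag the average down, and report the fraction you removed.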